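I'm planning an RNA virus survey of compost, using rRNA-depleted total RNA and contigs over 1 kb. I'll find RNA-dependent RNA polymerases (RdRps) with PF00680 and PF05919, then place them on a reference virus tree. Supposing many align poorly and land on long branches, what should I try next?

Before adjusting the tree, consider that entry to it depends entirely on resembling someone else's training set. When such a set contains outsiders, the search recruits their relatives as well, sometimes with excellent scores.

Both source alignments have included reverse transcriptase (RT) relatives, so even a strong hit needn't be viral. That inflates searches of cellular proteins. I'd suspect it in compost RNA too, since microbes transcribe group II introns, though I can't predict the share. A virus-only tree would force any RTs beside viruses, where they could pass for new lineages.

To find out, build a tree of each source alignment and identify the groups from characterised members. If RTs and RdRps both appear, make a profile from each. Keep contigs whose proteins score higher against RdRp, setting near ties aside. Then rebuild your candidate tree with RT references included. If RTs explain the long branches, those sequences should favour the RT profile and drop out.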